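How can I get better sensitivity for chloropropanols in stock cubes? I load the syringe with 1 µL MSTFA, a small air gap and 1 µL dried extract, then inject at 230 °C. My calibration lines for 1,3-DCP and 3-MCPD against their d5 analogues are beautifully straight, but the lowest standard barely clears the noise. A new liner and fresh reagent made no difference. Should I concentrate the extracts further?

Best answer: Try a 100 °C inlet before concentrating anything. Your liner is the reaction vessel, and MSTFA boils around 130 °C. At 230 °C, the carrier gas likely removes it with the job unfinished. Your calibration looks good because the d5 compounds suffer the same loss, which cancels in the ratio.

Not every lab sees a gain, so test it. Heat standard and MSTFA, 1:1, for 60 minutes at 70 °C without piercing the septum. Then co-inject untreated standard about four times each at 80, 100, 120, 160 and 230 °C, using 60 seconds splitless. Divide those raw areas by the heated standard's area, correcting for its dilution. Pick the setting that gives your weaker analyte good yield and repeatability. Too cold, and both deteriorate.

Don't be alarmed if you top out around two-fifths. If your inlet is programmable, start at 60 °C, climb at 2 °C/s to 250 °C and keep the split closed for two minutes. Half or more is then realistic.

Keep adding the d5 compounds before extraction, and run blanks after high standards, because cool inlets can collect residue.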